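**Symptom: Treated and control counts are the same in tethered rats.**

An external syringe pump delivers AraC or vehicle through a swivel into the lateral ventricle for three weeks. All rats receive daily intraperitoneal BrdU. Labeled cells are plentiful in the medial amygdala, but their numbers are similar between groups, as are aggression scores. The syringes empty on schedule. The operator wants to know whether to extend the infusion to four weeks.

Count a periventricular region in the same brains before changing anything. The anteroventral periventricular nucleus is a suitable positive control. For it and the amygdala, calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count).

Injected BrdU arrives through the blood, so good labeling reveals nothing about where AraC went. Whichever pump drives it, ventricular AraC acts chiefly on nearby progenitors, and even four weeks appears insufficient to affect the medial amygdala.

- If only the control shows knockdown, the system works but probably misses the amygdala's progenitors. Try local infusion, with its own validation, or choose another target.
- If neither region shows knockdown, inspect the swivel, tubing and cannula placement, and review the dose.
- Once both regions show knockdown, continue to behavioral testing.

Keep BrdU systemic in any repeat. The present aggression scores cannot show whether new amygdala cells matter, because no loss of those cells was demonstrated. Evidence on drug reach is preliminary, so repeat this check whenever the dose or target changes.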